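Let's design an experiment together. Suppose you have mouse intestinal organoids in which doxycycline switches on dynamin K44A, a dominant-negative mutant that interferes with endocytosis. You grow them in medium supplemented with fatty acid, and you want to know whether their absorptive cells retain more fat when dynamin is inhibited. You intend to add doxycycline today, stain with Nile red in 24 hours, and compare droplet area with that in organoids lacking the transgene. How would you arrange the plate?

Set aside wells for an early harvest as well as your late one, and compare them before you commit the main experiment. The reason comes from flies. In second instar Drosophila larvae, dominant-negative dynamin induced in absorptive gut cells fills most of the posterior midgut with droplets by 6 hours. By 24 hours they have almost disappeared. We can't assume that mouse organoids share that response or its timetable. But if their fat also comes and goes, your single late stain could give you a false negative.

So here is your pilot. First, plate the transgenic organoids alongside the line without the transgene. Give both the same doxycycline, the same fatty acid and the same medium changes.

Second, fix wells from both lines at zero, 6 and 24 hours. Treat those times as starting guesses, because doxycycline induction need not keep pace with a temperature shift in a larva.

Third, stain them all with Nile red and image at the same settings. Look at cell health too, since fat loss from damaged cells tells you little about transport.

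Fourth, read the two lines against each other. Do only the mutant organoids gain droplets and then lose them? Take the early time. Are they still above controls at a day? Then the late harvest is usable. Do both lines change together? Examine the medium, the doxycycline and the age of the cultures. Does nothing accumulate? Add 3 and 12 hours, and find out whether and when the mutant protein appears.

Finally, when you scale up, offset the doxycycline additions so that every well has the same exposure at harvest, and stain a companion well whenever you collect material for another assay. Run the small plate this week, and schedule the large one for the time when the mutant organoids stand clearly above their controls.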